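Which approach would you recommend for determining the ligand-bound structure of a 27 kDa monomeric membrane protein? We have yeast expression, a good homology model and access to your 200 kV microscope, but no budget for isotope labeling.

I'd use cryo-EM with a rigid marker, since 27 kDa is too small to align alone. Assuming it's helical, use your model to design five or six BRIL fusions continuous with two adjacent helices, then add anti-BRIL Fab. Keep those with normal ligand affinity, freeze at 3 to 5 mg/ml with saturating ligand, and collect near 0.9 Å per pixel. The 200 kV microscope may suffice, but an unambiguous pose needs about 3 Å and could take 300 kV time.

BRIL junctions can bend, so first check whether a same-fold relative has a nanobody bound to one short loop. If your equivalent loop is similar in length and nonessential, graft in that loop and its supporting residues, then add the nanobody, adapted to bind the anti-nanobody Fab NabFab. This can be stiffer but may not suit your fold, so check ligand affinity and helix detail in pilot data.

There are two good alternatives:

- Lipidic cubic phase crystallography is better if you have milligrams of stable protein and synchrotron access, especially for a small ligand.
- A new nanobody enlarged into a Legobody is better if fusions disrupt binding.

Screen constructs by GFP-based fluorescence SEC before scaling up.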